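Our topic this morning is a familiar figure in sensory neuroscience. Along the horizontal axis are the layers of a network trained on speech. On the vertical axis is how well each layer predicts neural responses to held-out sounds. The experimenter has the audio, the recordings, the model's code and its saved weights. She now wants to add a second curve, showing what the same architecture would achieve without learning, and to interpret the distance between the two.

Many people would shuffle the saved weights, since that preserves their distribution. But shuffling can destroy stimulus information that a never-trained network retains. Default weights are usually small and full rank. Trained ones are typically larger and, once shuffled, probably push units into saturation. Her second curve could then sit too low, making learning look more important than it is.

The first step matters most. She should create the model with its default initialization, under several seeds, loading neither trained weights nor normalization statistics. Fixed preprocessing stays identical.

Second, she fits her regression directly to the network's input, with the same time lags.

Third, she fits a strong spectrogram baseline, chosen on validation data. The candidates should include a cochleagram and a log-mel spectrogram, because uncompressed amplitudes are too easy to beat.

Fourth, she checks that early untrained layers roughly match the regression on their own input. A large shortfall means she should look for saturated or silent units. Notice that I said their own input. A network fed waveforms or a poor spectrogram may legitimately trail the best spectrogram baseline.

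Fifth, she reports trained minus re-initialized, alongside that baseline. She should expect a much smaller benefit with spectrogram input than with waveforms, where training probably also gets credit for discovering something like a spectrogram.

Sixth, if she already has a shuffled curve, she splits the gap. Trained minus shuffled equals trained minus re-initialized, plus re-initialized minus shuffled. Only the first piece is improvement over an untrained network.

Direct evidence about shuffling is narrow, and saturation remains a proposed explanation. The penalty depends on the stimuli and may vary with activation functions and normalization, so measure it on your own data. If the two controls agree, your conclusion stands either way. And shuffling still answers a separate question, namely whether the trained weight distribution alone is enough for prediction.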